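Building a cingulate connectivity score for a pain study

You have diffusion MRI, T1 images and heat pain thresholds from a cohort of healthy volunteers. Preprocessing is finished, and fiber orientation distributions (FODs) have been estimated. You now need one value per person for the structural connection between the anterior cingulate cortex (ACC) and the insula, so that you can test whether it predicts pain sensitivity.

Check the pathway before exporting any scores. It runs sideways across the cingulum, forceps minor and anterior thalamic radiation, which dominate the FODs and divert streamlines. Even probabilistic, anatomically constrained tracking can miss it in most people, so your regression could be fitted largely to false zeros.

Track from the ACC with unmodified FODs. Look for streamlines heading laterally to the ventrolateral prefrontal cortex (vlPFC) and backward through the extreme capsule to the insula. If they appear reliably, continue without correction. If they are scarce and the intervening FODs point mainly front to back, take these steps.

1. On a template, find the coronal slice at the cingulate sulcus's anterior tip. Draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. Build a square above it, extend this equally forward and backward into a cube, and keep the white matter. Exclude poorly aligned voxels, such as those bordering gray matter.
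2. Align participants in both position and orientation, and sample their FODs along a few hundred shared directions.
3. Compute the across-participant standard deviation of amplitude, SD(v,d), for every voxel v and direction d.
4. Within the region in each native space, calculate **F′(v,d) = F(v,d) / SD(v,d)**. This is the essential step, because it favors weak but consistent orientations.
5. As sensible but untested safeguards, floor near-zero deviations and restore each voxel's original total amplitude. Refit spherical harmonics for MRtrix.
6. Repeat anatomically constrained tracking with unchanged settings, using probabilistic runs for densities and deterministic runs to inspect trajectories.

Confirm that probability has moved toward medial–lateral directions and that routes match macaque tracing. Gains should concentrate in the insula and vlPFC, possibly with some dorsolateral increase. Uniform gains suggest mere flattening.

The method lacks human ground truth and is untested with multi-tissue deconvolution. Check stability across floors and cohort halves, and report the pain association with both corrected and uncorrected scores.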